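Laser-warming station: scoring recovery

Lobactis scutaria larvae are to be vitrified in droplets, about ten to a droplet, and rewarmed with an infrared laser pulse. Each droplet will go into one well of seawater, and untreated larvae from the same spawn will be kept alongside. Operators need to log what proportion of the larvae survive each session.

Dividing swimmers by larvae loaded assumes one swimmer per survivor. Mesh-vitrified Lobactis swimmers look normal at a third to a half of usual volume, probably being separately countable fragments. Laser warming may differ, so check.

1. Count normally shaped, directional swimmers at 24 hours, to exclude debris.
2. Photograph them and same-age controls with a stage micrometer, since appearance hides size loss.
3. Compare median volumes, using V = (4/3)πb²c (b and c are half the major and minor axes).
4. Log survival if volumes match. Otherwise log swimmers recovered per larva loaded, plus relative volume.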